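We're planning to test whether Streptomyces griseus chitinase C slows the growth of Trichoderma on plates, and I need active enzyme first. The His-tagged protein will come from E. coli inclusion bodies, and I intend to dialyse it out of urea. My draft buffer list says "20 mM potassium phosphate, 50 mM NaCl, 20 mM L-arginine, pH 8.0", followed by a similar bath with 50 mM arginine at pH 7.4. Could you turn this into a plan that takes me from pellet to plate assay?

Those pH values should describe the phosphate before the arginine goes in. Arginine free base lifts this weak buffer to about 10–10.5, and you should leave it there. Bench experience with this chitinase is that the alkalinity is part of the protection against aggregation. If you mix everything and adjust the pH last, expect to lose enzyme as precipitate, which could leave too little for a meaningful antifungal test.

1. Solubilize the pellet in 6 M guanidine hydrochloride, reduce with 10 mM DTT, and purify by the His tag into fresh 6 M urea.

2. Prepare two cold baths of 20 mM potassium phosphate and 50 mM NaCl. Set the first to pH 8.0, then add 3.48 g/L arginine free base. Set the second to pH 7.4, then add 8.71 g/L. Record the pH before and after each addition, and add no acid. Do not substitute the hydrochloride, which will not raise the pH.

3. Stir the protein on ice and dilute it 1:1 three times at 0.5 mL/min. Use 20 mM Tris-HCl pH 8 with 0.3 M NaCl, containing 2 M, then 1 M, then 1 M fresh urea.

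4. Add half a volume of the first bath buffer supplemented with 0.2 M arginine, aiming for 0.2–0.5 mg/mL protein.

5. Dialyse in the cold for 16 hours against the first bath and 6–12 hours against the second.

6. Exchange the folded enzyme into plain pH 8 phosphate, where it keeps near-native secondary structure. This also keeps alkali and arginine from affecting the fungus.

7. Spin out any aggregate, filter-sterilize, and measure soluble protein and chitinase activity.

Dose the plates by measured activity, and run the final buffer alone and heat-inactivated enzyme as controls.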